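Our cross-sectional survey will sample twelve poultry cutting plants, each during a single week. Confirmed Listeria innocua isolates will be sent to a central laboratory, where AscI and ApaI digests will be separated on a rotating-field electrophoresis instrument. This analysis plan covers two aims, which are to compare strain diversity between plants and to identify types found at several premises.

An acceptable AscI profile will qualify an isolate for analysis and determine its initial group. Insisting on ApaI bands too can eliminate entire clones, including dominant ones, inflating diversity and hiding shared types.

Where ApaI yields no pattern, staff will prepare one new plug. If AscI cuts it and ApaI again does not, despite cutting a known control, "ApaI non-typeable" will be appended to the AscI designation. All diversity calculations and plant comparisons will retain these pulsotypes. Representatives from different premises will be sequenced before being reported as one strain.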